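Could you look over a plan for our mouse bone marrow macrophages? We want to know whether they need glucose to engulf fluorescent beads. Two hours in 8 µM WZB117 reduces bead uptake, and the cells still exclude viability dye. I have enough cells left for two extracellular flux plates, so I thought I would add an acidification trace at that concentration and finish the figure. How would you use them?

In medium without glucose, a drug cannot lower oxygen consumption (OCR) by blocking glucose import, so any drop there exposes another action. WZB117 depresses OCR in activated human CD4+ T cells from 1 µM, yet needs about 100 µM to stop glycolysis. Your living macrophages could therefore be short of respiration. Reports from other labs are mixed, so use your plates to find out.

Take baselines in glucose-free medium with glutamine. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and include your 8 µM. After 25 minutes, add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to verify that the acidification is glycolytic.

Glycolytic inhibition is one minus the drug-to-vehicle ratio of the glucose-induced rise in acidification rate. Retained respiration is pre-glucose OCR over baseline, divided by vehicle's equivalent ratio.

Require strong inhibition, with respiration and viability inside vehicle variation across mice, and confirm under your two-hour assay conditions. Quite possibly nothing will pass. In that case, measure bead uptake after removing and restoring glucose.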